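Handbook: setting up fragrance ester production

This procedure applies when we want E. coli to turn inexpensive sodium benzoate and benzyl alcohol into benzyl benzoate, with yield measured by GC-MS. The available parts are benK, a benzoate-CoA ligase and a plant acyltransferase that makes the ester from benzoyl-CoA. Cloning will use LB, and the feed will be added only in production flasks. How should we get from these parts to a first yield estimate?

1. Assemble the acyltransferase together with benK and the ligase. Those two clone individually in E. coli, but as a pair give no correct clones on rich medium, even before any feeding. Plasmids that add benzoyl-CoA-consuming enzymes can be built.

2. Sequence candidates. How quickly a consumer must work is unsettled, so if the acyltransferase version fails, include Geobacter metallireducens bbsABCD, a workable choice.

3. Check thioester formation, and look for greater benzoate sensitivity than in transporter-free cells, because toxicity selects inactive mutants.

4. Start production flasks from a clone retaining both functions.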